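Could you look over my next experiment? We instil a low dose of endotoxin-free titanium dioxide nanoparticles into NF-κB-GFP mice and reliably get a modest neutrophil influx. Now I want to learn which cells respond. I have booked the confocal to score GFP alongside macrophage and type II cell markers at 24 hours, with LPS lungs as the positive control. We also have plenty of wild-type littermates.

Scoring those images could wrongly tell you that nothing responds. With so gentle a stimulus, GFP may be undetectable everywhere despite inflammation and bright LPS controls. Evidence across particles and reporter lines is thin, so stain a few lungs, but let qPCR of isolated cells decide.

1. Use the littermates to find the whole-lung transcript peak, starting at 12 hours, because 24 may be too late. Add macrophage harvests at 3 and 6 hours.
2. Run particles, matched vehicle and LPS, with four or more independent preparations apiece.
3. Sort lavage macrophages away from neutrophils. From perfused, dispase-digested lungs, remove CD45-positive cells and fibroblasts, then check pro-surfactant protein C.
4. Assay Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz against Actb and Hprt. Express induction as 2^(−ΔΔCt) over each population's own vehicle control.
5. Count reproducible induction of several genes as a response, regardless of the images. Write "no detectable response" only if genes stay flat throughout yet rise with LPS.

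Type I cells are mostly lost, so list them as untested.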